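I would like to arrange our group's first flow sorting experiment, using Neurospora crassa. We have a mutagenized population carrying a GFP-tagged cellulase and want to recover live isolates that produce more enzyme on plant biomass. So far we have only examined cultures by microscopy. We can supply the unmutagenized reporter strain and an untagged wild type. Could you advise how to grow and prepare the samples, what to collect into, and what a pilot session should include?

I would sort young, induced germlings, then test the recovered isolates on biomass. Mature hyphae clog sorters, and because GFP measures enzyme still in the cell, bright cells will include poor secretors as well as better producers.

1. Book a pilot, telling the facility that you have live, readily airborne fungal spores. Request a 100 or 130 µm nozzle, low pressure and 488 nm excitation.
2. Grow all three cultures on Vogel's sucrose agar for 7 to 10 days. Harvest conidia in water and filter through Miracloth.
3. Germinate about 10^6 conidia/mL in Vogel's with 2% sucrose for 2 to 3 hours at 30°C, shaking to limit clumping and fusion. Wash twice, since sucrose represses cellulases.
4. Transfer to Vogel's with 0.5 to 1% Avicel and check by microscopy at 2, 4, 6 and 8 hours for GFP while germ tubes remain short. Cellobiose avoids particles but induces weakly unless the main β-glucosidases are deleted.
5. Let the Avicel settle, resuspend the germlings in cold PBS with 0.01% Tween 80 at 1 to 2 million/mL, and strain through 40 µm mesh just before sorting.

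In the pilot, run untagged wild type, uninduced and induced reporter, Avicel alone and the mutants. Include propidium iodide with a heat-killed control, exclude clumps by pulse width, and gate GFP against scatter so that you don't simply select larger germlings. Sort 100 single events onto agar to measure survival, and check that you can recover the reporter from a 1:100 mixture with wild type.

For the real sort, collect the brightest 0.5 to 1% into Vogel's sucrose and plate promptly on sorbose (FGS) agar, which keeps colonies compact. Pick to slants and purify by repeated streaking, as macroconidia are multinucleate. Then compare supernatant cellulase activity with the parent's in triplicate after 4 to 7 days on biomass.

If GFP appears only once germlings are too long, try droplet encapsulation or deep-well screening. If that happens or the sort yields no better producers, you could also induce mycelium for about three days and sort its protoplasts, keeping 1 M sorbitol in the buffer and recovery medium, since some gains may show only once secretion is heavy. This is a Trichoderma method, so first check that your protoplasts stay fluorescent and regenerate.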